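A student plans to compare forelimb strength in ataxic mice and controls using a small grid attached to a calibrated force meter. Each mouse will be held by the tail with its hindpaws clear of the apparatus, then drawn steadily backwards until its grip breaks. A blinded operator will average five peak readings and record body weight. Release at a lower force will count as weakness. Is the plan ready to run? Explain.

The plan treats letting go as failure, an interpretation that is risky wherever a subject has surplus support. A skilled animal can probably spare a contact that a clumsy one relies on. Under an inverted grid, for example, healthy mice free their hindlimbs far more often than strong but ataxic mice, and an error count can make them look worse.

For that to happen, the animal needs hindpaw holds that it can abandon while staying on the apparatus. Here the hindpaws never have a hold. The forepaws are loaded until they come away, and the score is the force reached. The plan is ready: average the five peaks, take body weight into account, and read lower values as weaker forelimb grip.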